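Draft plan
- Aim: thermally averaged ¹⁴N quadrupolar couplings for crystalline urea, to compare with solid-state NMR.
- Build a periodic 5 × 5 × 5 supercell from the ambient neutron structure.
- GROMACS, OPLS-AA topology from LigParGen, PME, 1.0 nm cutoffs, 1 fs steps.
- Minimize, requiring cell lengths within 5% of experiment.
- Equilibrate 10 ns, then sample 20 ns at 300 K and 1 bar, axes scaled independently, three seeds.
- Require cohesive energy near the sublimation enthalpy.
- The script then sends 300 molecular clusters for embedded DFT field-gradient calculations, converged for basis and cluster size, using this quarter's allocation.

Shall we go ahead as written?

Urea's cell is about 0.57 by 0.57 by 0.47 nm, so the supercell's shortest side is roughly 2.35 nm. That exceeds twice the cutoff, even after a 5% contraction. Librations take a picosecond or less, so 20 ns samples them many thousands of times, and 300 independent clusters reduce the snapshot scatter about seventeenfold. Neither box size nor sampling looks limiting, and DFT convergence is already covered.

The weaker link is which crystal gets sampled. LigParGen supplies generic parameters that were not fitted to hold urea's open, tetragonal hydrogen-bond network together. Minimization only finds the nearest local minimum, and a symmetric starting structure can stay there even if it is unstable when warm. Ten nanoseconds at 300 K with independently scaling axes gives ample opportunity to shift or rotate into another packing. That is a risk rather than a certainty, but the only structural test comes before it could happen, and three seeds could all agree on the same wrong lattice.

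The energy criterion would probably miss it. The sublimation enthalpy is around 90 to 100 kJ/mol, whereas alternative packings typically differ by a few, within the expected force-field error. The nitrogen coupling is much less forgiving. It is about 3.5 MHz, and hydrogen bonding shifts it by several hundred kilohertz, as much as or more than the thermal averaging being sought. A rearranged crystal could pass both tests and consume the quarter's allocation on precise couplings for the wrong solid.

Run the dynamics, but stop the script before DFT submission and compare each seed's average 300 K structure with the neutron structure, covering the separate cell lengths, equality of a and b, molecular orientations and hydrogen-bond geometry. This needs only the trajectories already produced. If the experimental packing survives, submit the clusters as planned. If it does not, hold the allocation and rerun with a force field suited to crystalline urea, submitting only once it passes the same comparison.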